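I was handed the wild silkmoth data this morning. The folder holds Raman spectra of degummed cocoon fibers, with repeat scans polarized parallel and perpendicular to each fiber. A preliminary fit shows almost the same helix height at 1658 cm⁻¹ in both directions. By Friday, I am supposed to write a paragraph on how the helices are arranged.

I can't call them random yet. Aligned α- and 3₁-helices polarize amide I oppositely, so a mixture could erase the contrast. I'll fit both orientations jointly, keeping their relative intensities, and compute P = (I∥ − I⊥)/(I∥ + I⊥) at 1266, 1241 and 1416 cm⁻¹ too. Clear polarization at 1266 and 1416 would mean oriented helices, probably of both kinds. I won't lean on 1241 alone, since β-sheets contribute there. I'll write "consistent with random" only if every helical band sits near zero with tight errors across the repeats.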